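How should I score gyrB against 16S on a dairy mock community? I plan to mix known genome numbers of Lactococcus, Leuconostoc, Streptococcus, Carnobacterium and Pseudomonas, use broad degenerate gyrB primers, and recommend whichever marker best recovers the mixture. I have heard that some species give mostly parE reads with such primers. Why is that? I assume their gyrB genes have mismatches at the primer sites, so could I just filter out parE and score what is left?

The primers amplify parE because, in Firmicutes, it closely resembles gyrB. That much is clear. Mismatches could help explain why one species yields more parE than another, but a high parE share would not by itself demonstrate them, so treat that part as a hypothesis.

The effect on counts is large either way. With F64/R353 on meat and fish bacteria, parE makes up most reads from Carnobacteriaceae and Leuconostocaceae, whereas Pseudomonas yields only gyrB. Filtering cuts some species severalfold and leaves others whole, so your marker score would partly reflect your filter. Your dairy strains and PCR conditions may give different shares.

1. Build a reference holding both genes from every mock member, labelled by gene and species. Assign all reads before discarding any as off-target.
2. Calculate parE / (gyrB + parE) for each species. Expect it to differ widely among species but hold fairly steady across replicates. If it is negligible for all, gyrB counts suffice.
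3. Otherwise, calculate a pooled profile: each species' gyrB plus parE reads divided by all reads of both genes in the sample. Do not halve species that yield both.
4. Calculate a gyrB-only profile too. Pooling gives usable estimates, though the gyrB-only ones could prove just as close.
5. Divide observed by expected proportion for every species in both profiles and in the 16S profile, allowing for 16S copy number. Summarise each with the mean absolute log ratio.
6. Inspect the species individually. Even pooled, Leuconostoc can fall severalfold below its 16S value, while Lactococcus can come out above. Mark any taxon still severalfold from the known mixture as unreliably measured.

Show all three profiles, and enter the pooled one as the gyrB result in your benchmark unless it recovers the mixture worse than gyrB alone.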